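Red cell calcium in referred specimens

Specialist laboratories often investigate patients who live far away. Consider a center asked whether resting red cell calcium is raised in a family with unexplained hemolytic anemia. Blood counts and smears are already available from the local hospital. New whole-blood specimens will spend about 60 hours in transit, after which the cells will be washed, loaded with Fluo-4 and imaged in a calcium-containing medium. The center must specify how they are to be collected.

Specify a completely filled citrate-phosphate-dextrose-adenine (CPDA) tube, cooled promptly and carried at about 4°C with protection from freezing. Plain citrate lacks the necessary nutrients. Healthy blood, treated identically, should accompany each parcel.

Ambient heparin is tempting because it leaves plasma calcium intact and pumps active. However, warm cells exhaust their glucose, lose ATP and become leaky to calcium, so the resting signal rises. Warm EDTA also fails. Either refrigeration or CPDA can hold the baseline for roughly three days, and combining them gives a margin if cooling lapses. Chelation itself has little effect on fresh readings.

On receipt, wash and load in medium containing glucose and calcium. Restoring calcium may cause a brief overload, so use a time course to choose a fixed reading time on the plateau.

The evidence is limited, and laboratories disagree. Validate locally by measuring patient and control blood fresh and daily for three days, with intermittent shaking. Cold-sensitive disorders such as cryohydrocytosis require separate validation. If drift approaches the difference sought, bring the family to the laboratory.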